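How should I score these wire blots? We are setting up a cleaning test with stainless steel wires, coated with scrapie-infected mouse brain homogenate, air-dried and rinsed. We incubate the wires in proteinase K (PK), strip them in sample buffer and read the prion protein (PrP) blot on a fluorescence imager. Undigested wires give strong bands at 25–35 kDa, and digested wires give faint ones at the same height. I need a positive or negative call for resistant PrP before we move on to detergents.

Best answer: Those faint bands may well be positive, and matched uninfected wires will let you decide.

In homogenate, PK trims disease-associated PrP, so its bands drop by about 6–8 kDa. PrP dried onto steel and digested there can instead survive as weaker bands at the original height. If you demand the drop, or dismiss these lanes as failed digests, you risk calling contaminated wires clean.

1. Coat wires with infected or uninfected homogenate, then dry and wash both sets identically.
2. Prepare both wire sets and both free homogenates, each with and without PK.
3. Start with 25 µg/mL PK for 30 minutes at 37°C, with shaking.
4. Add reducing sample buffer straight to the digest so that you keep any released fragments. Heat at 95°C for 10 minutes and load equal wire equivalents of supernatant, handling it as infectious.
5. Probe with an antibody against the PrP core, and image the whole 19–35 kDa region.

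Call the bound PrP resistant if both wire sets show PrP without PK, PK clears the uninfected wires and uninfected homogenate, infected homogenate gives its usual shifted core, and infected wires keep signal at either height. Expect some fading, but set no fixed ratio.

The uninfected wires matter most, because their clearance shows that sticking to steel does not itself protect normal PrP. Make sure their starting signal is strong enough for its loss to mean something, and titrate PK if they do not clear.

When you test detergents, include water-treated and sodium hydroxide-treated wires, and count surviving unshifted bands as contamination. Confirm seeding activity by real-time quaking-induced conversion, at a carrier load that leaves uninfected controls negative. Showing loss of infectivity still requires a bioassay.

The evidence for this pattern is qualitative and limited to one strain on steel beads, so establish what your own wires do first.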